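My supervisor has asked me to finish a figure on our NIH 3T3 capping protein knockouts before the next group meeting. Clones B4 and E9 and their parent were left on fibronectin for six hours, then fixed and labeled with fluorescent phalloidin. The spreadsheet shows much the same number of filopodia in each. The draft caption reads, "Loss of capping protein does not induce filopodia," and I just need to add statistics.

These counts arise from actin pushing the membrane outward while the cell spreads against whatever lies beneath it. Deleting capping protein frees filaments to grow, but on fibronectin it also gives fibroblasts more stress fibers and bigger, more numerous adhesions. Perhaps the membrane becomes too taut to push out, although that remains a hypothesis. Either way, I could get this spreadsheet from cells quite capable of making extra filopodia, and no statistical test would reveal it.

What the figure lacks is weaker adhesion. I'll set up nine conditions, putting B4, E9 and the parent each on naked glass, poly-L-lysine and fibronectin. Density stays low and serum stays fixed. After a short timing pilot, I'll fix carefully and collect full stacks so that raised filopodia aren't missed.

Then I'll plot each clone's excess over its parent, surface by surface. I also want a vinculin panel to check the adhesions, and some live recordings, since poorly attached cells leave retraction fibers that could fool me.

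Until then, the caption can say only that we saw no increase on fibronectin.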